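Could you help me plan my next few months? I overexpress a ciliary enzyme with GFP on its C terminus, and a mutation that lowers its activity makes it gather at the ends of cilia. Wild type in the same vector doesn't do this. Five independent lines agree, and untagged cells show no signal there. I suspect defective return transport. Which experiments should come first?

Start with two new constructs: your wild type and your mutant, each carrying an unrelated monomeric tag such as mCherry. Leave the promoter, linker and C-terminal placement alone, and look up whether your GFP is monomerized.

Your controls leave open an interaction between tag and mutation. Reduced activity might let enough enzyme reach the tip for weakly self-associating GFP to hold it there. Five lines would reproduce that faithfully, and untagged cells only measure background. This explanation is unproven, but the whole phenotype is at stake.

Once the new wild type proves functional, image all four at comparable expression. Take lengthwise profiles and divide mean tip intensity by mean shaft intensity, subtracting background from each. Look for a mutant excess beyond line-to-line scatter with both tags. Add a differently colored transport marker to check for pileups and shared movement.

If the excess holds, test return transport alongside delivery and retention. If it vanishes, shelve that model and use monomerized GFP or an epitope tag to establish which pattern is faithful.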